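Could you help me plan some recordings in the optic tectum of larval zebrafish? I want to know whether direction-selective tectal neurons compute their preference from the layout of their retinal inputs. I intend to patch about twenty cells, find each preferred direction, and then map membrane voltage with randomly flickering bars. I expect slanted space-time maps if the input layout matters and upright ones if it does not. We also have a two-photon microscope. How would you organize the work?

Measure the receptive fields of individual inputs, in both space and time. In simulated retinal ganglion cells, inputs differing in size or surround create direction selectivity while leaving no distinctive feature in the postsynaptic bar-noise voltage map. Center size works nearly as well as kinetics there. Tectal neurons may behave differently, but that is reason to check before interpreting an upright map.

Image glutamate release onto the dendrites, keeping regions small enough to separate terminals. Begin with a few cells, showing bar noise and flashes while recording inputs on the sides where preferred motion enters and exits. Compare their differences with repeat variability to learn what you can resolve.

If resolution is adequate, present bars perpendicular to the preferred axis until split-half estimates agree. Read each input's kinetics at its center, and its width and surround at the response peak. Regress these against position along that axis, accounting for cell and fish. Show moving bars too, since inputs may arrive already tuned.

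Base your conclusion about layout on these input measurements.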